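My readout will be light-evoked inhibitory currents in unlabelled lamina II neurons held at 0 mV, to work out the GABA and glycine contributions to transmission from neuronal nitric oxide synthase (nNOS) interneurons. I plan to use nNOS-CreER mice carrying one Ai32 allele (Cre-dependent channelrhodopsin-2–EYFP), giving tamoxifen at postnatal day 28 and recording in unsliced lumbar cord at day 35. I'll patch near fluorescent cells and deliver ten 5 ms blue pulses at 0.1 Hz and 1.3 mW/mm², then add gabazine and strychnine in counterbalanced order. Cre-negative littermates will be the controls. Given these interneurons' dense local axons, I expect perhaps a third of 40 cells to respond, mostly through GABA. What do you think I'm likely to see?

Holding at 0 mV should reveal both GABA and glycine currents, assuming a low-chloride internal, and pulses ten seconds apart should cause little depression. Dense local axons also make connections plausible. But your estimate of a third assumes that the light makes those interneurons fire.

That depends first on how much channelrhodopsin they carry. You have one Ai32 allele and only seven days for recombination, protein accumulation and delivery to axons. Expression is likely to be well below what constitutive Cre or several weeks of induction would give, and visible EYFP doesn't establish that a cell can reach threshold.

Could the light compensate? Your 1.3 mW/mm² is only around the half-activation level for channelrhodopsin-2, before tissue losses. Lamina II is shallow, but in unsliced day 35 cord the overlying tissue and myelinated fibres will scatter some of that light. High input resistance helps these small cells, yet a 5 ms pulse gives a weak, slowly rising current little time to charge them. For illustration, 20 pA for 5 ms into 30 pF produces only about 3 mV.

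Your Cre-negative littermates would expose light artefacts, but they would be silent whether or not stimulation worked in the positives. You therefore couldn't distinguish absent connections from absent presynaptic spikes, and counterbalancing the antagonists helps only once there is a current to block.

I expect few or no evoked currents, probably too few to apportion between GABA and glycine. I would extend the interval after tamoxifen to about four weeks. Then, before committing to 40 cells, record cell-attached from fluorescent neurons in the same preparation and raise the light intensity until 5 ms pulses reliably evoke spikes.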